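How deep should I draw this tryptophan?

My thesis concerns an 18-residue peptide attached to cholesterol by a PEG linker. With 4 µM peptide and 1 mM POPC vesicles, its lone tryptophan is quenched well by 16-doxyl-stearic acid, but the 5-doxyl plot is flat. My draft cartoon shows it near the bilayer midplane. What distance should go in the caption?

Write "depth not determined." Burial usually produces quenching by both probes. Your pattern can come from a water-exposed residue, probably through 16-doxyl snorkeling, so the cartoon could be 1–2 nm off. That mechanism is unproven, so check probe incorporation too.

Measure acrylamide quenching and emission spectra in buffer and with POPC. Confirm binding with di-8-ANEPPS, because unattached peptide also appears exposed. If bound peptide keeps most of its acrylamide quenching constant and shows no blue shift, move the tryptophan to the headgroups. Only strong protection with matching spectral changes justifies burying it.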